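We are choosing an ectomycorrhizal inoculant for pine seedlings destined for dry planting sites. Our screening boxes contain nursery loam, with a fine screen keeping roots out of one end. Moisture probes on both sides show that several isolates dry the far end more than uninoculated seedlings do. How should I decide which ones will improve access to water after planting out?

Your ranking could reward crossing the screen, which can act like a partial air gap in drying loam. This is uncertain for pine fungi, so test it.

Let saturated, fungus-free columns, screened and unscreened, dry from the top, with tensiometers above and below the midpoint. Through your retention curve, match root-side moisture to the upper sensor and predict far-end moisture from the lower one.

Verify that controls follow the screened prediction, allowing for distance and drying rate. Favor isolates that dry soil beyond the unscreened prediction, since merely reaching it may only restore normal flow.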